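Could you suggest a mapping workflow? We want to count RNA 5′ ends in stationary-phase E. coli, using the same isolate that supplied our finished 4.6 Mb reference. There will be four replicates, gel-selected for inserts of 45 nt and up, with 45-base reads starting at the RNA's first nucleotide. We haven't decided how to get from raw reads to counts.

Most people would ask first about mismatches between strain and reference, but yours are the same isolate. I'd look instead at what a read must do to be accepted, since your sizes invite you to demand a match along its entire length.

A pass mark based on the usual specimen fails good specimens of another kind. In RNA imaging, animal sections are cleared until transparent, yet wheat flower sections can give good data without ever getting there, probably because their cell walls survive. Insisting on transparency would waste usable slides.

Your equivalent of the wheat section is a read with a sound 5′ end and an adapter tail. Reject it, and loci that yield short products will seem weaker than they are.

A gel cut does not ensure long inserts. For reasons that remain untested, about half the reads can contain 3′ adapter when none should. Your share may differ, so search the raw reads and plot where the adapter begins. Trim it without touching the 5′ end, record insert lengths, and align both trimmed and untrimmed reads end-to-end. Shorten the failures from the 3′ side one base at a time until they match exactly, going no lower than about 14–16 nt. Count first bases by strand, with separate tables for full-length reads, adapter-confirmed short inserts and other rescued prefixes, since the length classes may arise at different loci.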